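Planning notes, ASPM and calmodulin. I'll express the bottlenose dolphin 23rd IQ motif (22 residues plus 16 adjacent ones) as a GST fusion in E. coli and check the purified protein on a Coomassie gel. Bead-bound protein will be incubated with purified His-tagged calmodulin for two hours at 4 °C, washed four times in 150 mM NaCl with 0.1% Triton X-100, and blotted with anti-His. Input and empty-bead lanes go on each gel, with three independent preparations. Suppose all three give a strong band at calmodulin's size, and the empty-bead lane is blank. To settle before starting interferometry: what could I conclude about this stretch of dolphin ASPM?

The blank empty-bead lane shows that calmodulin neither sticks to the resin nor survives the washes unaided. It does not test GST, which makes up about 26 kDa of a roughly 30 kDa fusion, so the tag could in principle be the binding partner. To explain the result, however, GST would have to retain substantial calmodulin through four washes in salt and detergent, in all three preparations. GST is a routine carrier in calmodulin pull-downs and normally gives little or no background. IQ motifs, by contrast, are established calmodulin-binding sequences. A faint contribution from the tag is possible, but a strong band is unlikely to come from it.

The band could also be misidentified if the antibody cross-reacted with the abundant bait. The fusion runs well above His-tagged calmodulin, at roughly 17 to 20 kDa, and the input lane marks the correct position. A bait fragment would have to both match that size and cross-react strongly, which is improbable.

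The reasonable conclusion is that this 38-residue stretch of dolphin ASPM binds calmodulin in vitro, most likely directly, since both components are purified. The result does not establish affinity, calcium dependence, whether the flanking residues contribute, or binding by full-length ASPM in cells. It is sufficient to proceed to interferometry, where GST alone makes the natural reference sensor and will confirm the attribution. Running that measurement in defined calcium and in EGTA will show which form of calmodulin the peptide prefers.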